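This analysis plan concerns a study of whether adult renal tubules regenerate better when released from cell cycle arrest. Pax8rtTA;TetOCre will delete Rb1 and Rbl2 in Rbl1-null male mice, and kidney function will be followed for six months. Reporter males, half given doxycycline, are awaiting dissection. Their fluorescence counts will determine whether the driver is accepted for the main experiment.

All three RB family members will be lost wherever Cre acts, which makes the thymus relevant even in a kidney study. This driver can recombine in thymic epithelium without induction, risking fatal overgrowth that renal counts cannot predict. Because published evidence is slim, we will section thymi from both groups and report the labeled share of keratin-positive cells, with untreated males defining leak. Any labeling will trigger a six-month pilot of the experimental genotype, with and without doxycycline. Acceptance will require normal breathing, with thymus weight and histology matching Cre-negative littermates.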